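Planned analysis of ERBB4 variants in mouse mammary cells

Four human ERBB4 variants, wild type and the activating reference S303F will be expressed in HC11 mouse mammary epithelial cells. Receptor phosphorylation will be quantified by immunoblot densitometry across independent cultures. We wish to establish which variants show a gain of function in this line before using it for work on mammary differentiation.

Testing will have two stages. First, cells will be serum-starved overnight, exposed to neuregulin for 10 minutes and blotted for phospho-ERBB4, total ERBB4 and actin. A reproducible excess over wild type at comparable expression will count as positive.

Variants that match wild type will remain "undetermined", because this treatment can conceal activating variants. Prolonged deprivation exposes them in human MCF10A cells, but its benefit in HC11 is not established, so we will reserve it for following up negatives.

That second stage will borrow the MCF10A conditions of eight days in EGF-free medium with 10% serum, with or without 50 ng/mL neuregulin-1β. Wild type and S303F will be included at early, matched passages. We will repeat all three probes, compare phospho/total ratios within each medium to distinguish activation from abundance, and record growth.

A remaining match will be classed as "not detected in this model" if S303F separates from wild type. If S303F does not separate, we will move the unresolved variants into MCF10A cells and test them there.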